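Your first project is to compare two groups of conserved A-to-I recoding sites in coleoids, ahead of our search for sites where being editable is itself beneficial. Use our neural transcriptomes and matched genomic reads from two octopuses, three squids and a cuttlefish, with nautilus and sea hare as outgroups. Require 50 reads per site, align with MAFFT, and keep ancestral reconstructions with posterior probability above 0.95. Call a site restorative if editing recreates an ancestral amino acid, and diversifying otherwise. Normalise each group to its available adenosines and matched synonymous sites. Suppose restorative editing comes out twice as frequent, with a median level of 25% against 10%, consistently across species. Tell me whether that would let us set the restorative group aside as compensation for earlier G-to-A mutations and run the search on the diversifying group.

The contrast is unlikely to be a simple artefact. Matched genomic reads exclude most polymorphisms masquerading as editing, 50 reads adequately separate group medians of 25% and 10%, and the normalisation addresses unequal opportunity. Distant outgroups leave some ancestral uncertainty, but the posterior cutoff limits it. Agreement across species supports the pattern, although shared sites are not independent replicates.

The difficulty is what the pattern identifies. After a G-to-A mutation, a neuron editing the site at 25% makes the ancestral protein from a quarter of its transcripts and the new version from the rest. That could be sufficient rescue of a mildly harmful mutation. It could also be a useful mixture, adjustable by cell type or temperature, which the ancestral G could never supply. Both histories are scored as restorative. Both can also produce more frequent and higher editing, because the edited residue has already worked in that protein, whereas an untried residue is more often harmful and its editing suppressed. The excess is therefore compatible with compensation without showing which sites, or what share, are merely compensatory.

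Nor is the diversifying group a clean remainder. Editing at 10% may simply be tolerated, or may partly supply a residue that would be better encoded by genomic G.

The explanations separate when an edited A mutates to G. If editing only compensates, that mutation completes the repair and should be neutral or favoured. If editability is beneficial, it destroys the mixture and should be selected against. Frequency and editing level do not measure this.

With high confidence, the result would not justify setting the restorative group aside, although many of its sites may prove compensatory. The search should cover both groups, analysed separately, and test whether edited adenosines are replaced by G less often than a matched neutral expectation. Results on this differ between labs, with some finding fewer replacements and others more. Sites should be chosen by inferred ancestral editing, since requiring an A in every living species would discard the very substitutions being counted.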